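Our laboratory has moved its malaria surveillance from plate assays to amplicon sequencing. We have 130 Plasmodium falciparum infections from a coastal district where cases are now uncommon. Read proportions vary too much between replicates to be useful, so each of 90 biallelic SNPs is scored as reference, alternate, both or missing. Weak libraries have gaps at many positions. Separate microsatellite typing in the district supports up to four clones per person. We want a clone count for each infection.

Once reads are reduced to these categories, the instrument no longer matters, and the reasoning behind THE REAL McCOIL's categorical method applies.

Let an allele have frequency p. All m unrelated clones carry it with probability p^m, and none does with probability (1 − p)^m. Both alleles therefore appear with probability 1 − p^m − (1 − p)^m. Multiplying the probabilities of the calls across loci, with allowance for error, gives the likelihood of m. Missing calls contribute nothing.

This suggests that a sample without mixed calls excludes large m, whatever the upper bound, maxCOI. But the program must estimate the frequencies too, and its sampler must converge. At low transmission, it can assign a single clone a count near a generous bound, particularly when calls are often missing or show the minor allele. The bound therefore needs choosing from evidence.

1. Set maxCOI to 4, as the microsatellites support, and set the starting value, M0, within it. Neither 15 nor 20 is a safe substitute.
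2. Confirm that each locus has calls from at least 20 infections.
3. Record each sample's fractions of missing, mixed and minor-allele-only calls.
4. Average the mixed-call probability over its called loci at its estimated m, and compare that with its observed fraction. At p = 0.3, ten clones should give about 97% mixed calls, so ten is untenable for a sample with none.
5. Repeat with other bounds and starting values, comparing each sample. Jumps in samples without mixed calls are artifacts. Raise the bound if samples at 4 have enough mixed calls to support more clones.

The benefit is known from simulations in which the true maximum was available, and the cause of the error is unsettled. A bound that is too low hides complex infections, and a tight one does not suit high transmission.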